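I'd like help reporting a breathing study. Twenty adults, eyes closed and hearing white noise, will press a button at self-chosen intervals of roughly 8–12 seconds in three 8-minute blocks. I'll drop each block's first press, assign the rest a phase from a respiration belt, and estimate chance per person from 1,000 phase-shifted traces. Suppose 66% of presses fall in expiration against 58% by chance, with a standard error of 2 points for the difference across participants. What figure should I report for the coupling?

The coupling is the excess over chance. Expiration usually lasts longer than inspiration, so presses unrelated to breathing would fall in it more than half the time. Your phase-shifted traces account for this in each person, making 58% the right baseline and the effect 66 − 58 = 8 percentage points.

Could dropping each block's first press have shaped that figure? At about one press every 10 seconds, each person makes roughly 48 per block, or 144 in all, and you remove three, about 2%. Even if every discarded press fell in inspiration, restoring them would lower the observed share by only about 1.4 points. If they fell at chance, the change would be about 0.2 points. The rule is also fixed in advance and takes no account of breathing phase, so it leaves the conclusion intact and needs only a line in the methods.

For the uncertainty, the participant is the appropriate unit, which is how you have calculated the standard error. With 20 people there are 19 degrees of freedom and a critical t of 2.09, so the 95% interval is 8 ± 4.2 points. The test statistic is 8 divided by 2, or 4.0, giving a two-sided p just under 0.001. If you want a standardised effect size, the paired value is 4.0 divided by the square root of 20, or about 0.9.

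You could write: "Self-initiated presses fell during expiration more often than expected from phase-shifted surrogates (66% versus 58%), an excess of 8 percentage points (95% CI 3.8 to 12.2; t(19) = 4.0, p < 0.001)."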